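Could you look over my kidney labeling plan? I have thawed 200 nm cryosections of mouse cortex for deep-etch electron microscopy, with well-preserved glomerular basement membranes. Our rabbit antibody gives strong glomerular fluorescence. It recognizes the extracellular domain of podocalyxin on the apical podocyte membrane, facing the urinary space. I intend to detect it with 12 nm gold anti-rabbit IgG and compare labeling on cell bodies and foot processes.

Gold secondaries can label proteins inside dense matrix very sparsely even when fluorescence is strong, probably because the bulky particles struggle to enter. For a target within the basement membrane, that would justify an unconjugated bridging antibody before the gold. Your epitope, however, faces the open urinary space, so the gold has no cross-linked matrix to cross. Go ahead with your two layers.

Refix the sections in 4% paraformaldehyde for 20 minutes, rinse, and quench in 50 mM glycine. Block with 2% BSA/PBS, then leave the primary on overnight at 4°C. After three 20-minute PBS washes, give the anti-rabbit gold two hours at room temperature, starting near 1:15. Finish with three 10-minute washes and 2% glutaraldehyde before preparing your replicas.

Include a section without primary to measure background, and normalize your counts to the amount of apical membrane sampled in each region. An extra antibody layer would cost you another incubation and place the particles farther from an epitope that they can already reach.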